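"The complex has fallen apart" would be my snap reading of half-sized bands on a native gel. Apparently, though, a DSSO-cross-linked complex can be intact until it is run, possibly because a modified interface yields during electrophoresis.

I'd also misread a small RNA lying near the top of a sucrose gradient. It may have been on ribosomes in the cell and been shed during lysis and centrifugation. Both warn me that weak contacts fail during processing.

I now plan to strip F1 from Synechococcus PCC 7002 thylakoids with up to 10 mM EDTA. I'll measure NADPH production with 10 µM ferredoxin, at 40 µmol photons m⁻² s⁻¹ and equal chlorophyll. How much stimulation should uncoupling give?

EDTA is my disruptive step, and the phycobilisome antennae are my loosely held partners. In Synechocystis they leave with F1, so dim-light stimulation flattens at about a third, although replacing them reveals a doubling. I suspect a similarly misleading ceiling here, but can't assume those sizes.

Fixation keeps the RNA in place, but could also pin down the F1 that I want gone. Instead I'll strip at 10 mM, wash into magnesium buffer, and give treated and control membranes purified phycobilisomes, titrating upward from 18 µg phycocyanin per 5 µg chlorophyll. After 20 dark minutes I'll pellet and assay. If I'm right, the stripped membranes' lead should widen until they approach reconstituted controls containing 5 µM FCCP.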